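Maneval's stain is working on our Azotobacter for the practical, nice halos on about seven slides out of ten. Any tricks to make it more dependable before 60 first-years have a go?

Seven out of ten suggests your reagents are fine, and the likeliest variable is smear thickness. Have students mix a barely visible touch of growth into about 5 µL of 1% Congo red, with no added water, then push it out with a second slide like a blood film. That gives a gradient, so somewhere will be the right thickness. Clean the slides with alcohol beforehand, because grease leaves holes that resemble halos.

Let the film air dry completely, with no heat, which distorts capsules. Cover it gently with Maneval's solution for about two minutes, drain, and stand it up to dry. Films lift easily, so skip blotting, and if you rinse, make it one gentle dip.

Give everyone the same visibly mucoid culture, grown for around three to five days on nitrogen-free medium such as Ashby's mannitol agar. Much older plates accumulate cysts. Set up plates on staggered days and test them the day before with the actual class bottles.

Tell students to start at the thin end and look for a red cell inside a clear halo against blue. An empty halo is usually a bubble or grease, cracking means too thick a film, and a background that stays red needs longer in Maneval's.

Finally, have everyone make two slides, which even at your present rate should give about nine in ten students a success, and keep a good one under a demonstration microscope.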